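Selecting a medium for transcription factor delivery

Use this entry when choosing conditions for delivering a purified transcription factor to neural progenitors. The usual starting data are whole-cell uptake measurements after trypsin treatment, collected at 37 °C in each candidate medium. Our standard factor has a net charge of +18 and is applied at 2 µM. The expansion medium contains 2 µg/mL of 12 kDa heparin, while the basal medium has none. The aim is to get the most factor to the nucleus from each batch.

Do not simply choose the medium with the highest uptake. Although heparin is known as an entry blocker, small amounts can lift uptake severalfold, probably because cells endocytose large protein-heparin complexes. The extra material may remain in endosomes.

1. Convert heparin to µM by dividing µg/mL by kDa, then divide protein concentration by the result to obtain R. Expansion medium has 0.17 µM chains and R = 12. Recalculate whenever the protein dose changes.

2. Determine how many proteins a chain binds, n, by calorimetry, or approximate it from charges as 55/18, about 3. Enhancement is possible because R exceeds n.

3. Titrate heparin into one medium at 0, 0.5, 2, 8, 24 and 80 µg/mL before setting replicate numbers. Never skip this step, since low doses can also suppress entry and results are inconsistent between labs. Direction is also uncertain near 8 µg/mL, where R equals n. Expect competition from about 24 µg/mL, where R is n/3.

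4. Record dynamic light scattering for factor alone and at low and high heparin, to see whether particles accompany any gain. Avoid filtering or centrifuging after mixing, which would change what cells receive.

5. Repeat enhancing conditions at 4 °C to stop endocytosis. Heparin should then inhibit, because direct translocation seems to require membrane-anchored heparan sulfate. Include cold factor alone, as chilling may itself cost about half the uptake.

6. Replace the heparin with a 20-sugar fragment. Chains too short to aggregate the factor should provide no gain.

7. If steps 4 to 6 agree, record the gain as probable aggregate endocytosis. The evidence for this mechanism is limited, so recheck after changing the construct, label or serum.

8. Choose the medium using nuclear localization or target gene activation, because whole-cell totals cannot show that the factor escaped from endosomes.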